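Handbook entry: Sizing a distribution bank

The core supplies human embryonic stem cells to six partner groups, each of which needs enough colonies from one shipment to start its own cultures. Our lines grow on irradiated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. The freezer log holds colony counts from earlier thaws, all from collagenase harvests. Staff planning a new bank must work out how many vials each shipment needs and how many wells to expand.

Settle the harvest method before using the logged counts. Clumps are customary because isolated cells survive poorly, but on these feeders Accutase single cells can give more colonies per vial, plausibly because a well supplies far more cells than clumps. Planning from collagenase yields may commit you to needless expansion.

1. Use cultures kept on these feeders without added bFGF for several passages, so that they are adapted.
2. Rinse pilot wells with PBS and add 1 ml of Accutase per well of a six-well plate. Incubate at 37°C until colonies disperse readily. Watch them, since nine minutes is only a starting point.
3. Pipette gently to single cells, dilute with about 4 ml of medium, and strain to remove aggregates. Count, then spin for five minutes at about 200 × g.
4. Freeze one well per vial by the standard DMSO procedure. Freeze matched collagenase wells too, because the evidence is too thin to assume any particular gain.
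5. Thaw each preparation into triplicate wells of fresh mesenchymal feeders, recording the fraction seeded. One vial can cover up to twelve wells.
6. Keep bFGF out throughout recovery, and tell recipients to do likewise, because it suppresses single-cell recovery here.
7. At about day 12, count alkaline phosphatase-positive colonies with undifferentiated morphology. Divide the mean count by the fraction of a harvested well seeded per recovery well. This gives comparable yields per vial.
8. Divide the colonies needed per shipment by the better yield and round up. Multiply by six and add testing and reserve vials to obtain the number of wells to harvest.
9. Check pluripotency markers and karyotype before release, because single-cell handling can select abnormal clones and long-term quality after thawing is not established.

Do not promise these yields to groups using mouse feeders or feeder-free culture.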